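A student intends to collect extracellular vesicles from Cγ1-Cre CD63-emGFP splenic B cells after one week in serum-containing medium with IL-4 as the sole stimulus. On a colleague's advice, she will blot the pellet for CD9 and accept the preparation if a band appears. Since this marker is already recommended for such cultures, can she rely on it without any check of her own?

Accepting any CD9 band could credit the B cells with material that came from the medium. The necessary check follows from how the band arises.

The spin collects particles regardless of origin, so roughly:

Sample CD9 = B-cell vesicle CD9 + debris CD9 + medium CD9.

Medium incubated and pelleted without cells contains only the last term. If both lanes represent the same starting volume:

Sample CD9 − blank CD9 ≈ B-cell vesicle CD9 + debris CD9.

A clear excess therefore supports the preparation, without excluding debris. With no excess, CD9 cannot qualify it.

Could she demand CD81 or CD63 as confirmation instead? That would risk false rejections, because these cultures reliably show only CD9 with IL-4 alone, whereas LPS plus IL-4 makes all three strong. The latter culture is thus a useful positive control.

She should run one non-reducing pilot with 10 µg from each type of culture and the volume-matched blank, probing all three markers. If CD9 clears the blank, she should adopt it and keep a blank beside every later preparation.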